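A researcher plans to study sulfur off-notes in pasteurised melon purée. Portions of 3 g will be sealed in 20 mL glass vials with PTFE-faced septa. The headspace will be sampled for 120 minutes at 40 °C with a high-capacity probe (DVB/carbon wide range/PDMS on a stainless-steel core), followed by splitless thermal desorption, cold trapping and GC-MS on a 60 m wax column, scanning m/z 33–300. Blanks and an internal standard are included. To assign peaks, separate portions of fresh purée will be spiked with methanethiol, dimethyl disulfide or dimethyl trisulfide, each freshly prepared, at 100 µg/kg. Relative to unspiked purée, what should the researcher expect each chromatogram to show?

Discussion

Each spike supplies 300 ng of compound to the vial. If all three survived unchanged, each would enlarge one peak: methanethiol very early, with ions at m/z 47 and 48, dimethyl disulfide later, at m/z 94 and 79, and dimethyl trisulfide last, at m/z 126 and 79.

First consider detection. The scan range includes all these ions, and a 60 m wax column separates the compounds easily. Melon esters may overlap them or compete for sorbent, but extracted ions and splitless transfer should reveal both sulfides at this dose. Methanethiol is harder to retain in the cold trap, which could weaken its peak but would not create another.

Next consider whether the compounds arrive intact. Methanethiol oxidises readily, and here it spends two hours warm, with air, purée, a carbon sorbent and steel, before being heated for desorption. Two molecules couple to give dimethyl disulfide, and further sulfur chemistry can yield some trisulfide. These products have exactly the retention times and spectra of the native compounds. Fresh preparation only ensures that the spike starts as thiol. Blanks contain no thiol to convert, and an internal standard does not reveal where a disulfide peak came from.

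The two sulfides are more robust. The disulfide should largely survive, while the trisulfide can redistribute some sulfur on hot surfaces, giving a little disulfide. Reduction by the purée is unlikely to displace either as the main peak.

The methanethiol spike should therefore show increased dimethyl disulfide, quite possibly as the largest change, probably some extra trisulfide, and a methanethiol peak that is weak or even absent. Results on this effect with steel-cored probes do, however, differ between laboratories. The disulfide spike should show essentially one enlarged disulfide peak. The trisulfide spike should show mainly trisulfide, with perhaps a smaller disulfide increase. Appreciable thiol conversion is very likely, though its extent is uncertain, so either sulfide found in pasteurised purée by this method may partly represent methanethiol.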